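Acute infection with a normally harmless insect-specific flavivirus can severely damage mosquito cells that lack RNA interference (RNAi). Within about four days, their viability is less than half that of uninfected cells, and a second flavivirus barely grows in them. This looks like strong superinfection exclusion, where one virus blocks another. However, comparing wild-type cells with an RNAi knockout then also compares healthier cells with damaged ones, even when densities are matched and challenge-only controls agree.

**If suppression persists without the RNAi protein Ago2, is Ago2 dispensable?**

A damaged knockout cannot tell you. Damage probably contributes to the suppression, but real exclusion through competition for cell resources remains possible. Either could mask loss of the normal mechanism.

**Which cells should I use?**

Use RNAi-competent cells, such as wild-type Aag2, as your main model. Choose a stock cleared of resident viruses, because most Aag2 cultures already carry an insect-specific flavivirus. With the first virus at a multiplicity of infection of 1 and challenge three days later, the cells look normal, although viability drops by about a quarter. Expect weaker flavivirus suppression, or sometimes none.

If you need RNAi-deficient C6/36 cells, add persistently infected cultures. They look normal after 5 passages and retain weaker flavivirus exclusion. Allow 10 to 30 passages for titres to stabilise. Persistence also lowers first-virus levels, so it does not isolate the effect of damage, and Ago2 knockouts can be too damaged to establish it.

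**How do I check my comparison?**

Before comparing competent and deficient lines, give each the first virus alone, beside its own uninfected control, in triplicate. Run microscopy and an MTT viability assay on the planned challenge and harvest days. If the deficient line loses clearly more viability, or both are badly damaged, treat the comparison as confounded, although this does not show what causes suppression. If both stay comparably healthy, proceed, but also check viability in doubly infected cultures and compare intracellular first-virus loads.

**How far does this hold, and when is the usual approach right?**

The damage is established for Binjari virus and one derivative in C6/36 and Ago2-knockout Aag2 cells. Check other systems before trusting them. Stronger suppression in deficient cells is not universal: the unrelated chikungunya virus is suppressed more in Aag2 than in C6/36.

C6/36 remains suitable for detecting or titrating insect-specific viruses. Use a density-matched knockout comparison when both lines stay healthy through harvest and carry similar first-virus loads. Otherwise, measure exclusion in competent cells and report the gene's role as unresolved.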